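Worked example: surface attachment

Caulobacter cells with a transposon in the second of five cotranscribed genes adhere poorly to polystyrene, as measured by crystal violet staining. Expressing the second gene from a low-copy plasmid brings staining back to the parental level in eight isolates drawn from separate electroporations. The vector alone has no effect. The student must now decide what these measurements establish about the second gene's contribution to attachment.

So far, the measurements implicate the operon. The transposon may shut off genes three to five, and a crossover between plasmid and chromosome, downstream of the transposon, can put them under the plasmid's promoter. The bare vector has no matching sequence and cannot mimic this. Nor does agreement among isolates help, because all may have changed alike. This mechanism is inferred from limited evidence, so test it directly.

First, measure a downstream transcript or protein in the parent, mutant, vector control and rescued isolates, sampling the cultures used for staining. Next, look for repair by PCR with primers outside the cloned region, and for integration with one vector primer and one chromosomal primer. Neither retained drug resistance nor recoverable plasmid excludes integration.

If attachment returns while the later genes stay off, gene two suffices for rescue. If they come back on, its role remains open. In that event, construct an unmarked in-frame deletion, supply gene two from a distant site with minimal shared sequence, and repeat both the staining and the expression measurements.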